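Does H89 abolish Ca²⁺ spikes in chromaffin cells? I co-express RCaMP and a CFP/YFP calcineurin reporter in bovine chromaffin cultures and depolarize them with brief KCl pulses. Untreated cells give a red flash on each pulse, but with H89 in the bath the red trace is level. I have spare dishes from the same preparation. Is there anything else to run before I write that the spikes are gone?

Best answer: Yes. Early RCaMPs have a Kd near 1 μM, so weakened spikes can pass unseen. Transfect your spare dishes with RCaMP plus YC-Nano50, whose Kd is about 50 nM. Leave out the calcineurin reporter, which shares its colors. Give identical pulses with and without H89, confirming that both indicators follow them in untreated cells. Count reversible, pulse-locked yellow/cyan rises that exceed buffer-only responses. If only YC-Nano50 responds under H89, report that spikes persist in parallel cells. If neither responds, exclude resting saturation of YC-Nano50 before writing "no detectable spikes."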